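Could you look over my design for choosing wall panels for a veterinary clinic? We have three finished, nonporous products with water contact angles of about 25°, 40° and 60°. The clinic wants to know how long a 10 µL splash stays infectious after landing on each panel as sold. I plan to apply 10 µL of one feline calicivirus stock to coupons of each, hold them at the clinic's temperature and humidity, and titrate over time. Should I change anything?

A hurried correction for the panels' different wettability would give you the answer to the wrong question. Equalizing virus per wetted area is worth trying when someone wants to separate a material's own effect from how far a drop spreads. In that setting, assigning the whole difference to chemistry probably exaggerates its role.

Your clinic is asking about a splash of fixed size on the product as sold. A real splash will spread and dry however that panel makes it, so both belong in the result. Your identical drops capture them.

Let the drops settle naturally, photograph them with a scale, and note their drying times. List concentration × volume / wetted area with the results. Include the usual recovery control just after drying, and keep sampling until you detect no virus. Fit log titer to log time, dropping the zero point, and give the time to one common detection limit with confidence intervals.

Run it as designed, and rank the panels by how long that splash remains infectious.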